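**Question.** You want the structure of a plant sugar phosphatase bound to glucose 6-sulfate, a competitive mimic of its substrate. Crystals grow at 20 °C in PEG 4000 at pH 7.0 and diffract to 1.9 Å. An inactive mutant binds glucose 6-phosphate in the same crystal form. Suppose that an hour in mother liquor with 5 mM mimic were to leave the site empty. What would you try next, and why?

**Model answer.** The soak applies conditions that suit one molecule to a chemically different one. Each candidate has a range in which it performs well, so a common setting understates whichever lies further from its own. Herbicide tests in yeast show this: acidity strengthens some compounds and weakens others, probably in part through uptake, and a single medium can make a sensitive target enzyme appear resistant.

Here the common setting is pH 7.0, which the mutant validates only for the phosphate. Sulfate esters stay ionized where phosphates can accept protons, so binding may require nearby carboxylates to be protonated instead. A usable ligand could therefore be discarded as a nonbinder. With an acid phytase, a sulfated mimic can weaken about a hundredfold over 2.5 pH units, although for this enzyme that is only grounds for suspicion.

Before trying longer soaks or cocrystallization, I would measure IC50 at fixed substrate concentration, from pH 7.0 to well beyond the activity optimum, including acidic values. I would estimate Ki = IC50/(1 + [S]/Km), using the Km for each pH. If binding tightens, I would grow crystals as before and transfer them to the most inhibitory pH they tolerate, in fresh, concentrated buffer with the mimic near its solubility limit. The cryoprotectant would have the same pH, buffer and ligand concentration.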